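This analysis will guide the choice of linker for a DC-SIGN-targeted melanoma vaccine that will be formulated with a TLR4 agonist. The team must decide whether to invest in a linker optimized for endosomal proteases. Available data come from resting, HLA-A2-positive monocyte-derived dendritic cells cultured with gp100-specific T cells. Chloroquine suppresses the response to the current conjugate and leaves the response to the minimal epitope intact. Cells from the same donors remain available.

The linker decision will wait for two checks. Chloroquine can reduce surface HLA-A2 while an abundant peptide control stays normal, so the existing data do not establish endosomal processing. In addition, the adjuvant may change the route. Both concerns rest on narrow evidence and will be tested with this conjugate.

**1. Conditions.** Each donor's cells will receive vehicle, 25 µM chloroquine, 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor for 30 minutes before and throughout a three-hour pulse. Every treatment will run with and without 100 ng/ml LPS, added with the conjugate. Overnight prestimulation is excluded because it can sharply reduce DC-SIGN.

**2. Primary check.** Parallel wells will be stained for viability and HLA-A2 at washout. For each donor, drug and activation state, we will calculate:

HLA-A2 retention = (drug fluorescence − background) / (vehicle fluorescence − background).

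**3. Peptide control.** Drug and vehicle will be compared at the epitope concentration that matches the conjugate's uninhibited response. This supplements the staining and cannot replace it.

**4. Endpoints.** CD107a/b will be scored after 45 minutes of coculture, limiting recovery from reversible drugs. Overnight interferon-γ will capture adjuvant enhancement that the early readout may miss.

**5. Eligibility.** Only inhibitors preserving HLA-A2 and viability will inform route assignment. Where HLA-A2 is reduced or unmeasured, we will report drug sensitivity that cannot be apportioned between processing and MHC-I availability, however well donors agree. Bafilomycin would face the same rule.

**6. Assignment.** Each activation state will be classified separately. Inhibition by both epoxomicin and MG132 will support cytosolic processing, subject to confirmation by TAP blockade. Sensitivity to the cathepsin S inhibitor will support an endosomal contribution. Both may occur together.

**7. Decision.** The TLR4-stimulated arm will govern, because it represents the intended formulation. The endosomal linker will be prioritized only if eligible inhibitors support endosomal proteolysis there.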